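CRISPR activation with dCas9-SAM can be delivered in lipid nanoparticles as three RNAs: dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and a guide bearing MS2 loops. In J-Lat cells, excess MPH can activate the HIV LTR reporter without a targeting guide, although how strongly is not established. If you mix equal masses and compare only with untreated cells, you risk overrating a guide or accepting an inactive one.

One possible explanation is that surplus MPH acts freely on NF-κB-responsive promoters once the guide's loops are full. Alternatively, this reporter may be unusually sensitive, and other promoters may tolerate more MPH.

For a new mix, start at a dCas9-VP64 : MPH : guide mass ratio of 0.8 : 0.00625 : 1. Equal masses supply 160 times as much MPH relative to guide. The low ratio gives guide-specific activation with little or no background for CD25 in Jurkat cells. It also activates CD25 in resting primary CD4 T cells, so a new target or cell type does not automatically need a new titration.

Expect up to about a third of Jurkat cells to express CD25 after a day. In resting CD4 T cells, 800 ng per 100,000 cells gives a modest but clear rise over a scrambled guide at three days. Expression reaches about a quarter of cells by six days.

Whether MPH-rich mixes cause background at host promoters, in other cells or with other delivery methods is not established. If you already use one, check it before changing it, since cutting MPH could cost potency. Run your targeting guide and a scrambled MS2-loop guide in otherwise identical mixes at the same dose, beside untreated cells. Keep the mix if only the targeting guide raises the signal. A guide that clearly beats its scrambled control works, even in an equal-mass mix.

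If the scrambled guide raises the signal, lower MPH first. Diluting the whole mix cannot change the ratio. One way is to package each RNA separately, dilute MPH alone, and compare both guides at each step. Then co-encapsulate the RNAs at a ratio that keeps targeted activation with little background, and titrate the total dose. If background persists, examine the RNA dose, particles and scrambled sequence.

Start new mixes at 0.8 : 0.00625 : 1, and judge every guide by how far it exceeds a matched scrambled control.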